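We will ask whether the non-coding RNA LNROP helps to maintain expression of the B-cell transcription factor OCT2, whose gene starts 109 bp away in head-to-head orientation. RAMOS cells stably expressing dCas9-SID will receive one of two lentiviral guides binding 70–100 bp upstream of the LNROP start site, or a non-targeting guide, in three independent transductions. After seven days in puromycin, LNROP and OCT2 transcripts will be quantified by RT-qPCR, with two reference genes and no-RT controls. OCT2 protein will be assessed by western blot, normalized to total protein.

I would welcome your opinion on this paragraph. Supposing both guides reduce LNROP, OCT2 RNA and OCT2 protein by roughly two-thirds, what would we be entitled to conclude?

I'll start by working out where the guides actually sit. The genes point away from each other, so going upstream from the LNROP start site takes me towards OCT2. With only 109 bp between them, a guide 70–100 bp upstream of LNROP lies about 9–39 bp from the OCT2 start site, in its core promoter and closer to OCT2 than to the intended target.

Could the repressor then silence OCT2 directly, and by enough to matter? Bound dCas9 can obstruct assembly of the initiation complex at that distance, and SID recruits Sin3 and histone deacetylases, which act on neighbouring nucleosomes over at least a few hundred base pairs. This is about where I would place guides to knock down OCT2 deliberately, and a two-thirds reduction would be an ordinary outcome. I would expect it even if the LNROP RNA did nothing.

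I don't see a control that separates these explanations. Agreement between the guides argues against distant off-target effects, but both occupy the same shared promoter. The non-targeting guide brings no repressor there, and the western blot would follow OCT2 RNA down whatever the cause.

So I think you could conclude only that targeting dCas9-SID to this shared promoter region lowers expression of both genes. Direct repression of OCT2 is the likeliest explanation, and the result would not show that LNROP maintains it. I would instead deplete the RNA with two independent antisense gapmers, directed well away from its 5′ end to limit effects on transcription, or with Cas13, and then measure nascent and mature OCT2 RNA and protein. Rescue by a resistant LNROP transcript would strengthen the case, although failure to rescue would not exclude action in cis. Moving the guides a little way into LNROP would probably still leave OCT2 within the repressor's reach.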